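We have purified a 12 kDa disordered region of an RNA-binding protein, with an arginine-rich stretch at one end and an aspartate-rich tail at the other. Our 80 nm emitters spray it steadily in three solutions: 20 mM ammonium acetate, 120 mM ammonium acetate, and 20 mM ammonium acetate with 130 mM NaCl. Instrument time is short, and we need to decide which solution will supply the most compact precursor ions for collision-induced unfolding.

Begin in solution, where attraction between the two ends draws the chain together. Dissolved ions screen this attraction according to the ionic strength, I = ½Σcᵢzᵢ², with cᵢ each ion's concentration and zᵢ its charge. In water at room temperature, the screening length is about 0.3/√I nm, with I in mol/L.

Ammonium acetate counts fully, since it evaporates only later. Your solutions therefore have ionic strengths of 20, 120 and 150 mM, giving screening lengths near 2.1, 0.9 and 0.8 nm. Shorter reach means weaker attraction and a more open chain.

Open chains acquire more charge during spraying and remain kinetically trapped in extended forms. Sodium adducts do little to reverse this, so the tempting NaCl solution should yield few compact ions. Choose 20 mM ammonium acetate alone.

Because population moves between charge states, compare P(CCS) = Σw(q)p(q, CCS), where w is charge state q's intensity share and p is its area-normalised collision cross section distribution. Experimental support comes from one protein, so confirm the direction at fixed emitter size and gentle settings. Then isolate an intense, low-charge ion with compact mobility.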